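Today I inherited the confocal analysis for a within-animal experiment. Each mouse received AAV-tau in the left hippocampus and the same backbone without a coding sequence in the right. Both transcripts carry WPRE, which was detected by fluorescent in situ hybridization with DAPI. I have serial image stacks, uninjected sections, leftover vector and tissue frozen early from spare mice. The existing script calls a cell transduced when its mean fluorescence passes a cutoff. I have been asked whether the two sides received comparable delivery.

My main concern is that cutoff. A transcript with no open reading frame tends to appear as a few dots, while a coding transcript fills the cell, probably because the non-coding RNA stays nuclear or decays faster. Averaging those dots over a cell could make a well-injected right side look almost empty. Having both vectors in one brain doesn't fix that, and I can't count on tau-related cell loss to even things out.

I'll write down now that I expect a dimmer, punctate right side, and then work in this order.

1. I'll check both stocks by droplet digital PCR, since qPCR values can differ from it about twofold.
2. I'll replace the mean-intensity rule with spot detection, tuned on pilot stacks to catch isolated puncta while leaving uninjected tissue essentially blank.
3. I'll outline the territory containing labeled cells in each section. Coverage will be the summed territory inside the hippocampus divided by the summed hippocampal area. Counting positive pixels would just reward cell filling again.
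4. I'll record punctate or filled patterns at high magnification against DAPI.
5. I'll measure vector DNA per host genome on each side of the early tissue, after confirming that it predates degeneration. That is my quantitative comparison of delivery.

Faint dots throughout the right hippocampus will count as consistent with success. Missing or misplaced labeling will send me back to the injection and staining records. I'll compare brightness only among hemispheres given the same construct, and I won't normalize outcomes to it or drop mice using a shared cutoff. Nor will I suggest more empty vector to match brightness, since higher doses can cause gliosis.

The evidence for this expectation is narrow, the mechanism is inferred, and these safeguards aren't validated. Checking the staining against our own DNA measurements will show whether it holds here.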